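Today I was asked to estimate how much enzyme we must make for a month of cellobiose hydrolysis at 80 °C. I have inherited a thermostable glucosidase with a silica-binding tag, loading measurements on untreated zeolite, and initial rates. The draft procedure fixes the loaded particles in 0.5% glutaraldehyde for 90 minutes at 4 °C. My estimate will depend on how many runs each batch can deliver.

First I'll crosslink a batch at 10% glutaraldehyde, with 40 µL of 25% stock per 100 µL. This zeolite lacks amines, so permanent retention needs proteins linked together. At 0.5%, perhaps half could remain detachable, and I might budget for leakage as though it were heat damage. I'll look for released activity over three five-minute soaks in 1 M betaine, pH 6, against unfixed particles. Better retention doesn't guarantee longer service, and reuse at weaker doses is uncertain, so I'll cycle 10%, 0.5% and unfixed batches on cellobiose before forecasting.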